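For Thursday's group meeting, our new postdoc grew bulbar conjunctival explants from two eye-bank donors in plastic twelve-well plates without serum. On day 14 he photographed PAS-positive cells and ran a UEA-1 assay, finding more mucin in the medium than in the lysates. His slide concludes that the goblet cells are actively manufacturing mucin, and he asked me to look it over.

Pairing an endpoint stain with secretion is customary, but cells emptying old reserves could give exactly this picture. Both signals can survive after MUC5AC transcript disappears. I advised him to save fresh epithelium from his next donors, then sample outgrowths at one and two weeks. He should compare MUC5AC mRNA and the blot smear near 500 kDa and higher with the fresh material, and follow lysate and medium mucin separately, per cell protein, over matched collection periods. His conclusion needs all four sustained. Without transcript, even strongly stained cultures fail.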